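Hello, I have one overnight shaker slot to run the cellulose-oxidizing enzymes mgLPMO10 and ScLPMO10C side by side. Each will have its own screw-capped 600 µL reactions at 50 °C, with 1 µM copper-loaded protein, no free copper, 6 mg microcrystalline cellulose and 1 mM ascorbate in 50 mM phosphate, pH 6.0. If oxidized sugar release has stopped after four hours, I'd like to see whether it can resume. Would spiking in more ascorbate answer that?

An ascorbate spike would leave both curves flat, inviting the false conclusion that no digestible cellulose remains. In your recipe, both reactions stop because they run out of working enzyme, with substrate and reductant left over.

Give each tube another 1 µM of its own enzyme at four hours, which is 0.6 nmol. Shake for 20 hours at 50 °C, then filter and measure the oxidized sugars. Release resumes, although a doubled total isn't assured. Including another 1 mM ascorbate cuts the gain, particularly for ScLPMO10C, so spike with enzyme alone.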